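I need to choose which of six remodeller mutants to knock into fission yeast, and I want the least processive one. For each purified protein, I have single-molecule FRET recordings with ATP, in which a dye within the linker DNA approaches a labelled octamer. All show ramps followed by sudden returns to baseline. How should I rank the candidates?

Most people would rank by return frequency, but the dye may obstruct entry into the core, creating failed attempts. Binding without ATP can also give half-sized ramps that reset equally often.

Run matched native-gel sliding assays for each mutant on labelled and unlabelled nucleosomes, dividing product intensity by total nucleosome intensity. Record enzyme-only and non-hydrolysable analogue traces too, counting only the excess as ATP-driven. If labelling reduces sliding, rank using an exit-side dye and a long entry linker. Obstruction has thin, conflicting support, so check it before choosing a strain.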